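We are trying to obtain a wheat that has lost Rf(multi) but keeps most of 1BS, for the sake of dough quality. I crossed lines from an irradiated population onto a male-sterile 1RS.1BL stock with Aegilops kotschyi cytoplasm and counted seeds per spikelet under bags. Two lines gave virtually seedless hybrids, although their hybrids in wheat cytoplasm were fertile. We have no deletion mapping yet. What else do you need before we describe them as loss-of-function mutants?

I need to see the sterility survive backcrossing. Wheats with a functional Rf(multi) can also give virtually seedless F1s, complete with fertile wheat-cytoplasm controls, so your screen may have picked up intact alleles.

Use both hybrids as mothers and the 1RS.1BL maintainer as father. This holds the cytoplasm constant and introduces no other 1BS. Pick out offspring with the candidate 1B opposite 1RS.1BL, normally about half, using several markers in case one is deleted. Grow them with the sterile stock, wheat-cytoplasm controls and a proven restorer in single dose. Bag the heads and score each plant. Do not rely on selfed ratios, which pollen competition skews.

A return to roughly 2 seeds per spikelet, level with the single-dose control, means that the gene still works. A true deletion should stay sterile. In that case, confirm it through more backcrosses and with a second tester, and map the missing segment.

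Such recovery has been little studied, so I cannot give odds for irradiated material. Take the untreated parent through the same crosses for comparison.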